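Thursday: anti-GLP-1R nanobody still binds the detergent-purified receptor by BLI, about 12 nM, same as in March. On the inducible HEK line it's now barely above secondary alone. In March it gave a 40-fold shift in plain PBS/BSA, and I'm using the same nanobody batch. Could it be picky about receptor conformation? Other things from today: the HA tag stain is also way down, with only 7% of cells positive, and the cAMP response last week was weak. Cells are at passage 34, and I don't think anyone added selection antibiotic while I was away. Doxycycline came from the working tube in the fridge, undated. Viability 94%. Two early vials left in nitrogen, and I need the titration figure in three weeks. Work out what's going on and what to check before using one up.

This looks like lost receptor expression, so I don't need to invoke conformation. HA staining and cAMP are both down, BLI is unchanged, and the nanobody stained these cells in plain buffer in March. My best bet is silencing or overgrowth by non-expressers at passage 34 without selection, with old doxycycline the other candidate and the cheaper one to fix.

1. Today I'll make fresh doxycycline and set up uninduced, old-stock and fresh-stock wells at the March dose and timing (otherwise 1 µg/mL for 24 hours), plus parental cells. I'll also send off a mycoplasma test before any early cells come into the hood.

2. Tomorrow I'll co-stain for HA and nanobody, with single-stain controls. If fresh doxycycline restores both, I can keep the vials frozen. A small, bright HA population that doesn't grow with fresh stock means the culture has drifted. If those cells also bind nanobody, that settles the conformation question, and I can look for that now if today's samples were co-stained. Only HA-bright, nanobody-negative cells would send me back to the epitope or secondary.

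3. If fresh doxycycline doesn't rescue it, I'll thaw one vial tomorrow or Monday at the latest. I'll let it recover for a day or two without antibiotics, then restore selection for both the receptor and the repressor, if they are separate. Reselecting the old culture is only a backup, since resistant cells can still be silenced.

4. I'll freeze at least five vials from the first expansion and test induction at about day 7 to 10. That leaves time for the titration and repeats, using 12 threefold dilutions from 1 µM with uninduced cells as background.

If the thaw also induces poorly, I'll leave the last vial alone and transfect transiently, gating on HA-positive cells for the figure. The new doxycycline goes into dated, dark aliquots at −20 °C.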